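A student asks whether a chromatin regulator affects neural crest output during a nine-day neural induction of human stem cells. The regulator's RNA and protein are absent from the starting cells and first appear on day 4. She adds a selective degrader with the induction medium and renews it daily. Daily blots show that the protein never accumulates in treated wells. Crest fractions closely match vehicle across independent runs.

**When can dosing at induction miss a role in fate?**

It can do so when the target is already present. Residual protein or its chromatin effects may outlast the cue, so depletion should begin beforehand.

**Does that apply here?**

No. This protein first appears on day 4, when the degrader is already there. Earlier dosing would have nothing to remove.

**What should she do?**

She should keep her schedule, calculate treated-minus-vehicle differences within runs, and report their mean and confidence interval as showing no detectable effect on crest output under these conditions.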